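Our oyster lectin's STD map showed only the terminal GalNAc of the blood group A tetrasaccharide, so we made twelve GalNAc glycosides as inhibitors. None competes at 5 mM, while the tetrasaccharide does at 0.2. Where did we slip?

Most likely you read the STD map as the whole epitope. STD reports proximity to protein protons, not binding energy, so fucose or galactose could contribute through hydroxyl contacts or by holding the glycan's shape while showing little signal. Even galactose H3, at the linkage, can be silent while another edge of the ring binds.

1. Compare methyl α-GalNAc, the A disaccharide, a linkage isomer such as GalNAcα1,6Gal and the A trisaccharide in your assay, taking the monosaccharide to 100 mM. If the A disaccharide beats both the glycoside and the isomer, keep the galactose and its α1,3 linkage. If potency returns with fucose, build on the trisaccharide.
2. Check your anomers and aglycones. Blood group A needs α-GalNAc (H1 coupling about 3.5 Hz). If the methyl glycoside competes at 5 mM, your α compounds' aglycones probably clash.
3. If only the tetrasaccharide works, suspect its reducing residue or linker.

Let that panel decide further synthesis. If you repeat the STD, use 0.5 to 3 seconds and map initial slopes, since relaxation differences distort single time points. Record overlapped protons as undetermined.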